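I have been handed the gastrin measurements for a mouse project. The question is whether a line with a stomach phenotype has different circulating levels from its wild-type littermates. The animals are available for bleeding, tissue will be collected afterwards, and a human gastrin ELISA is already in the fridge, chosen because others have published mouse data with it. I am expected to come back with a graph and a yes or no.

What would I believe if the two bars came out level? Either the mice are alike or the kit is blind to their difference, and nothing in the box distinguishes those explanations. The standards are human, and so is the material I would spike in. Even linear dilution could come from something that cross-reacts. A kit with mouse citations can still miss frank hypergastrinaemia. That warning rests on limited evidence about one ELISA, with no established cause, so mine may be fine, but I have to test it.

My first job is therefore to find serum from several mice that certainly have high gastrin, with matched normals. About four of each seems practical. I will ask for mutants that cannot secrete acid. Failing that, I can use sustained, strong proton pump inhibition and confirm that acid is suppressed.

Every animal gets the same fast. Ages must match, since a difference can appear late. I will ice the blood at once, separate it cold and freeze aliquots at −80 °C, leaving one untouched.

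The control sera go on the plate in duplicate with the standards, blanks and project samples. I still want spikes and serial dilutions, including high mouse serum diluted to normal levels, because I may be looking for only a doubling.

Before looking at genotypes, I will compute exp(mean ln positive − mean ln normal), with a Welch interval on the logs. If the known elevation is absent or much smaller than expected, I will record the run as uninformative, whatever the technical checks say, and move to a mouse-validated radioimmunoassay. If it is clear and about the right size, I will analyse the genotypes identically.

Finally, I will count parietal cells per gland at matched sites. Fewer cells with apparently normal gastrin would send me to a second assay.

If I cannot get positive sera, I cannot write "unchanged", however narrow my interval is.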